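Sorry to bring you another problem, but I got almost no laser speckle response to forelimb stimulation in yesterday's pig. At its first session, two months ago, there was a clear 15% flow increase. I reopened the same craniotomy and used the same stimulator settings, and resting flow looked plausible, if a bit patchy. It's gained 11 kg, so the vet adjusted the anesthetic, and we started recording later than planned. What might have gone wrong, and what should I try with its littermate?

My best bet is the anesthetic, possibly compounded by the late start. Deeper anesthesia can suppress the evoked response, and isoflurane or sevoflurane also dilates vessels, while resting speckle still looks plausible. Compare the two charts for agent, dose, boluses and time since induction. Check CO2, pressure and temperature too, since these drift during a delay and can each blunt the response.

Next is tissue over the cortex. After two months, a reopened craniotomy often has thickened dura or a vascular membrane whose flow masks the signal, which would fit the patchiness. Compare vessel images between sessions. Blurred pial vessels or unfamiliar ones on top suggest scar, while a focal dark flow patch or swelling suggests injury from reopening.

Use those images to check that the responsive patch is still in view, too. A growing pig's skull remodels relative to the brain, so cortex on the lateral side of the opening can end up under bone. The shift may vary with breed and site, so place your region of interest by the vessels. If they lead under the rim in the littermate, consider extending the opening that way.

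Another candidate is weaker stimulation, because the same settings may no longer recruit the nerve in a larger limb.

For the littermate, agree with the vet on reproducing the original anesthetic depth as closely as is safe. If the volatile requirement is high, an opioid infusion can reduce it. Aim for an arterial CO2 of 35 to 45 mmHg, mean pressure above about 70 mmHg and a temperature near 38 to 39 °C. Set up the equipment before induction, and allow 20 to 30 stable minutes before recording. Find the twitch threshold afresh, before any neuromuscular blocker, and set the current relative to it. Inspect the surface, remove only membrane that separates easily, and keep it moist and free of glare.

The most useful addition is a somatosensory evoked potential recording. If it is absent, check the electrodes and anesthetic depth. If it is normal without a flow response, try a brief, vet-supervised CO2 rise of about 10 mmHg. A clear flow increase shows that you can see reactive vessels, so revisit the anesthetic and your region of interest. Little change points to scar, injury or already dilated vessels.

Yesterday's data may also be worth reanalyzing, averaging trials over only the clearest patches.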